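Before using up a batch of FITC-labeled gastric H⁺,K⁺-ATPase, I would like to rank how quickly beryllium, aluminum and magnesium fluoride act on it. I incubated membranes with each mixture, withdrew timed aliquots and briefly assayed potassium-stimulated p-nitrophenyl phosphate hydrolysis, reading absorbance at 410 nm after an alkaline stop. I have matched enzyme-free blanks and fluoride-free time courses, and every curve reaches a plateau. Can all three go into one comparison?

A hasty ranking might omit aluminum simply because the pump carries FITC, and so lose a valid third of your experiment. Aluminum fluoride causes trouble when the measurement is FITC emission, where strong, apparently nonspecific quenching can masquerade as a conformational change. You measured the absorbance of released p-nitrophenol. The label's brightness does not enter that reading, and aluminum fluoride still inhibits labeled enzyme, so analyze all three normally.

1. Subtract the matched blank from each absorbance and convert the remainder to a hydrolysis rate.
2. Divide by the fluoride-free rate at the same incubation time.
3. Fit the remaining activity to A(t) = A∞ + (A₀ − A∞) × exp(−kt), and inspect the residuals.
4. Calculate each half-time as ln 2/k and rank the mixtures, giving uncertainties. If inhibition was complete by the first aliquot, give an upper limit for that half-time.

State the metal and fluoride concentrations, pH and temperature, because the order applies to those conditions. Your substrate is appropriate, since labeling prevents ATP binding while sparing this phosphatase activity.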